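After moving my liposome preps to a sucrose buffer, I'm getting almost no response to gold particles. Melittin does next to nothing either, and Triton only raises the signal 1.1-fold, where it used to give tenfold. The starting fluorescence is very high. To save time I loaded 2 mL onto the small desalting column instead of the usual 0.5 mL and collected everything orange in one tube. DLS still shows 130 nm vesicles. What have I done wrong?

You have almost certainly overloaded the column and collected free dye along with your vesicles. A small column can't separate a 2 mL load cleanly, and most of the orange material is unencapsulated dye. That gives a background so high that even complete lysis barely adds to it, which explains why gold, melittin and Triton all seemed to fail together. DLS looks normal because free dye doesn't change vesicle size.

You can probably rescue the prep. Run 0.5 mL through a fresh or thoroughly washed column equilibrated in your assay buffer, and collect fractions of about 0.25 mL. The vesicles come first, in a faintly cloudy, pale orange band, ahead of the intense free dye. Read a diluted aliquot of each before and after 0.1% Triton, and pool only those giving close to your usual tenfold rise. With this much dye you may need a second pass. Keep the Triton reading within the linear range, checking that a twofold dilution halves it, since too much dye or a saturated detector also flattens the response.

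If the early fractions still respond poorly, or their baseline climbs, check the sucrose buffer. A solution that is more dilute outside than inside can make vesicles swell and leak, and concentrated dye with its counterions contributes more osmolality than people expect. Measure both solutions and match them to within about 10 to 20 mOsm/kg. As a guide, replacing 150 mM NaCl takes roughly 270 mM sucrose. Confirm that the pH is still around 7.4, too. If that doesn't fix it, make a fresh batch and purify half in each of your old and new buffers, which will show whether the buffer or the vesicles are at fault.

To save time in future, run four columns side by side with 0.5 mL on each, allowing for slower flow with sucrose. Check the Triton and melittin responses before using any gold, and repeat the affected gold runs, because the background could have hidden real leakage. If both controls recover but gold still does little, that may be real: citrate-stabilised gold can make phosphocholine vesicles leak in NaCl, yet bind with negligible leakage in low-salt sucrose. Check by running one batch in both media, each with its own gold-free blank.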